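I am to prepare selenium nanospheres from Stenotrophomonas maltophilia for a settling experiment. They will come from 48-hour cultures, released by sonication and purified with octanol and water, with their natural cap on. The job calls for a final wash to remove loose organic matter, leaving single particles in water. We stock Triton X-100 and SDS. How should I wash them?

Any wash will act on the coating that keeps these particles apart. My instinct is to choose whichever removes least, but a coating's components needn't contribute equally to stability. Disturbing a small, essential part could do more harm than removing plenty of the rest.

Here that instinct would pick Triton, and I could end up timing the fall of clumps and overestimating how fast single particles settle.

In fact, 2% Triton (27°C, 20 minutes) removes less of this lipid-rich cap than 10% SDS (100°C, 30 minutes), yet can cause more aggregation. SDS is no guarantee, since diameter may hold or climb as cap is lost, for unknown reasons. Laboratories differ, so I need my own comparison.

I'll split three batches into untreated, Triton and SDS portions, and give each two water washes. I'll assay lipid, protein and carbohydrate on the pelleted particles, then separately measure diameter, polydispersity and zeta potential. I'll accept a wash only if electron microscopy also shows single particles across several fields.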